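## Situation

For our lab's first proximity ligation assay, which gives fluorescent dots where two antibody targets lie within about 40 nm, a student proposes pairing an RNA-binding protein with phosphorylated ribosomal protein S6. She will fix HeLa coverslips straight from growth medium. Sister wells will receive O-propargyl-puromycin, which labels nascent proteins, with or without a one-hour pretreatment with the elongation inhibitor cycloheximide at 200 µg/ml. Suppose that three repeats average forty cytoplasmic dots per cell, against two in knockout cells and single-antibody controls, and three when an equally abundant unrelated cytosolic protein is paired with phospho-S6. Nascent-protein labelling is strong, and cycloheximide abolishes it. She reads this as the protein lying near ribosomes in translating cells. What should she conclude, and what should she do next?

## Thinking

Forty dots against two is a large difference, but her reading depends on phospho-S6 standing for ribosomes, and nobody has measured that in these cells. If a substantial pool of S6 were free, the RNA-binding protein could meet it there, perhaps around its kinase, and every control would look the same. How plausible is that? I know that S6 joins the small subunit during assembly in the nucleus, and that unassembled ribosomal proteins are usually degraded quickly. Cytoplasmic phospho-S6 in growing HeLa cells should therefore be overwhelmingly on 40S subunits. These dots are cytoplasmic, so free S6 is much the weaker explanation.

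Ribosomes are also so abundant that almost anything might land within 40 nm of one. However, an equally abundant unrelated protein gives only three dots. Antibodies differ in efficiency, so I would not treat the ratio as an exact enrichment, but simple crowding fits poorly. Off-target binding by the antibody against her protein fits no better, since the knockout falls to the single-antibody background.

Could the cells have stopped translating? They are fixed straight from growth medium, and their sister wells label strongly. Cycloheximide abolishes that labelling, which argues against stuck probe or detection background. I might worry that this drug stalls ribosomes on their messages and can alter S6 phosphorylation, but she uses it only to validate the nascent-protein signal. The coverslips giving the dots never see it.

That leaves the possibility that the particular subunits beside her protein are idle, or that both simply sit on the same RNA. Either could be true, and either would matter if she claimed direct binding or association with elongating ribosomes. She claims only proximity to ribosomes in cells that are translating, which survives both.

I am confident that her reading is sound as worded. She should conclude that the protein lies near phospho-S6-bearing ribosomes or small subunits in translating HeLa cells, and write up the three repeats with the controls she already has. This conclusion needs no further experiment.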